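Psychologists measure how well people learn to ignore a distraction by the time they save when it appears in its usual place. Highly distractible people have more time to save, so they look like better learners. Any score fed by a second trait will flatter those who have plenty of it.

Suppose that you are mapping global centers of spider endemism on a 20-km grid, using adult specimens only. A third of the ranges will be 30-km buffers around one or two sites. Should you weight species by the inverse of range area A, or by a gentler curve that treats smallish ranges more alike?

Here too the measure has two sources, and the unwanted one can decide who comes first. Poor documentation raises apparent rarity as distractibility raises apparent learning, so 1/A is likely to make hotspots of collecting sites. Distractibility can be measured and adjusted for, but each spider's missing range is unknown. Limit its influence with the gentler curve, damping far beyond buffer size.

1. Keep all species and start with 1/(A + c), where c = 60,000 km², a provisional value taken from ants.
2. Sum the weights per cell, repeating with c = 0, 5,000, 15,000, 30,000 and 120,000 km².
3. Select the smallest c that largely clears buffer-sized spots while preserving small, well-surveyed centers.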